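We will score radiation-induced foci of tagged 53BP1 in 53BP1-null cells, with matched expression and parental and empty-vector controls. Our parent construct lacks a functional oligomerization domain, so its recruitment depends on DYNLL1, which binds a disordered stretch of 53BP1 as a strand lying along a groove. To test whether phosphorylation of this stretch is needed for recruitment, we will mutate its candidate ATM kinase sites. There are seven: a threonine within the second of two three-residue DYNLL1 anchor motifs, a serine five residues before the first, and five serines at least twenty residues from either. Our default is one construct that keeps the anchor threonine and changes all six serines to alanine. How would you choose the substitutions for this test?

If phosphorylation of these serines is needed, your six-alanine construct should lose foci. It could also lose them if a substitution simply weakened DYNLL1 binding, because without oligomerization your parent has no backup route. Matched expression and the parental and empty-vector controls would look the same in both cases, so it matters which residues might touch DYNLL1.

The anchor threonine almost certainly does. Replacing it with alanine could impair binding regardless of phosphorylation, and changing the neighbouring glutamine to remove the ATM consensus would damage the anchor too. A phosphate in that snug position is also more likely to obstruct binding than promote it. Keeping the threonine is sensible, although your conclusion will then cover only the serines.

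The five distant serines lie well beyond the reach of either groove, in disordered sequence, so alanines there are unlikely to disturb the contact directly.

The remaining serine is less safe. The three-residue anchor is only the core of a bound strand roughly eight or more residues long, much of it on the N-terminal side. Five residues before the anchor puts this serine at or near the edge of that interface. Alanine might be tolerated, but it could remove a hydrogen bond or alter how the strand sits. The second motif may not compensate, since the two sites can bind cooperatively. Normal foci with your default would thus be informative, but lost foci, the result you would want to build on, would be ambiguous.

I would keep the threonine throughout and make two constructs, your six-alanine version and one changing only the five distant serines. Loss of foci in both would implicate the distant sites and support a phosphorylation requirement. If only the six-alanine version fails, compare DYNLL1 binding to unphosphorylated fragments with and without the nearby substitution. Weaker binding would mean that the defect cannot be assigned to phosphorylation, whereas intact binding would favour a role for the missing phosphate.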